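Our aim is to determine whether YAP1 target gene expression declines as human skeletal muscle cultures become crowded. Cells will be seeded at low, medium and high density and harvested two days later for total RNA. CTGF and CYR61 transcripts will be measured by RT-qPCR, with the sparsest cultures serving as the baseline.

Samples will be harvested without crosslinking. We considered that step because YAP1 protein is lost from the chromatin pellets of these cells in RIPA, and must be secured in intact cells with 1 mM DSP if it is to withstand harsh washing. Localization blots would need less: routine fractionation recovers nuclear YAP1 in several cell types, although inconsistent results among labs warrant an immunofluorescence check, with DSP as the first thing to try when visibly nuclear protein turns up soluble.

Our endpoint, however, is RNA. The transcripts are made before harvest, and their abundance does not depend on whether YAP1 remains with DNA during extraction.

For each target, ΔCt will be its Ct minus the mean Ct of two reference genes that are stable across densities. Subtracting the low-density ΔCt from the same experiment will give ΔΔCt. Using primers with near-complete efficiency, we will report fold change as 2^(−ΔΔCt). Statistical tests will use ΔCt values, with independent cultures as replicates. RNA isolation will follow our usual protocol.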